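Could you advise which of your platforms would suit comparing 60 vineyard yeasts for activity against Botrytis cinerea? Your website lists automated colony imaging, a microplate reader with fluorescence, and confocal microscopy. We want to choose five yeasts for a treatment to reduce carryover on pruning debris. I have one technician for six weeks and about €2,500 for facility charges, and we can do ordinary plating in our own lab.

I'd use the microplate reader, and keep about half of the six weeks for tests on pruning wood in your own lab. Yeasts often act by competing for nutrients, which agar inhibition zones miss, and what you ultimately need is less Botrytis sporulation on debris.

Spend week one on a pilot, then screen all 60 in weeks two and three. Start with dilute cane extract, Botrytis at 10,000 conidia per mL, and yeasts at 100,000 and one million cells per mL. Triplicate wells on two separate days will take about 12 to 16 plates, including fungus-only, yeast-only and blank wells, plus a non-antagonistic yeast as your baseline. Yeast growth confounds both absorbance and viability dyes, so you need a GFP-tagged Botrytis and approval to handle it. Check the extract's background fluorescence in the pilot.

Inhibition won't tell you whether Botrytis survives, which matters for carryover. In week one, also pair each yeast on triplicate agar plates with two Botrytis strains, since killing can be strain-specific. After two weeks, move plugs of the remaining mycelium to fresh agar and compare regrowth with controls. No regrowth suggests killing, unless yeast grows out too and is still suppressing it. Killers may not do better on wood, so shortlist them alongside strong inhibitors.

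At the start of week four, put the best 12 to 15 onto unsterilized cane pieces, ten per treatment. Inoculate these with Botrytis a week beforehand, since real prunings may already be infected. Spray the yeasts at ten million cells per mL, include water and a commercial biocontrol product as controls, and incubate in humid boxes at about 15°C. After two weeks, score sporulation, count washed-off conidia and choose your five. Streak the candidates at 5, 10 and 37°C too, favoring those that grow in the cold and dropping those that grow at body temperature.

If you can't get a tagged strain promptly, choose automated colony imaging. Spread each yeast on dilute agar, add a central Botrytis plug, and measure fungal area on three plates at days three and five. Confocal microscopy is too slow for 60 strains and is better saved for studying how the finalists colonize wood.

Ask for a quote based on brief daily reads, which use far less instrument time than continuous runs, and hold back about €500 for repeats. Collect your canes now, from vines without recent fungicide sprays.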